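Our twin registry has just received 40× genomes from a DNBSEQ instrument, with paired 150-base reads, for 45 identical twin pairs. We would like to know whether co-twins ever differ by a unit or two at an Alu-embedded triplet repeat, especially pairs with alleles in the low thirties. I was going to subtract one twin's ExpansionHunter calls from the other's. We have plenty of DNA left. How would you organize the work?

Sequence long-range PCR amplicons deeply with long reads for all 90 twins, including pairs that appear to match. Keep the DNBSEQ data for SNP haplotypes. On any instrument, few 150-base reads cross thirty-odd triplets plus enough flank. Within an Alu, standard calls can conflict with amplicons for most people with such alleles, so your subtraction could largely measure error.

Process all nanopore data with the same basecalling model, since extra depth cannot cancel systematic miscounting. Verify a subset, including discordant pairs, by capillary fragment analysis before claiming exact counts.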